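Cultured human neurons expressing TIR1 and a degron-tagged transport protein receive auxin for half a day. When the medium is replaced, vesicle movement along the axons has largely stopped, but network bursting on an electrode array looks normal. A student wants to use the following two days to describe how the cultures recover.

**Why should the student keep recording bursting?**

Downstream functions can continue for hours after a protein disappears, perhaps on cargo already delivered, although that explanation is untested. Protein can also remain low for days in fresh medium. Bursting could therefore deteriorate while vesicle movement, which tracks the protein more directly, begins to return.

**Which measurements would predict and reveal this?**

The most useful is each readout's onset under continuous auxin, sampled from about 1 to 24 hours in cultures of equal maturity. Worm timings cannot be assumed, so the series may need extending. The student should also measure protein after the pulse. If the total time at low protein exceeds the bursting delay, a late decline is possible. Both readouts should be compared with age-matched untreated cultures at the medium change and 24 and 48 hours later.

**Would weak bursting on the second day prove permanent injury?**

It would not if protein were still below normal, because bursting might need more than has returned. The student should follow the cultures longer or try a shorter pulse.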